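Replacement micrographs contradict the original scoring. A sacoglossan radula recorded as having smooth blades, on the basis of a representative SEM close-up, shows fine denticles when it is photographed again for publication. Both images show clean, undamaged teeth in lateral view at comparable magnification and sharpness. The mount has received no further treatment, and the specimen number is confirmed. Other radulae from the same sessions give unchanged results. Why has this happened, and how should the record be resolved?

Most likely the two images show different teeth. In Elysia, and possibly similar sacoglossans, the active tooth can be smooth while an older, descending tooth is denticulate, so one close-up may not be representative. Alternatively, the images show opposite faces or slightly different tilts, with the blade hiding the denticle row in one.

Locate both photographed teeth on a low-magnification overview, then score every accessible, fully formed tooth in both limbs by SEM, noting its position and exposed face. Tilt and rotate the apparently smooth tooth. If denticles appear, the cause was viewing angle. If it stays smooth with its edge fully visible, the variation is real. Its cause is uncertain, so compare unused and used teeth in several adults before blaming wear.

Amend the record to "denticles present" or, if both states are confirmed, "smooth or finely denticulate within one radula". Specify which teeth are denticulate out of those scorable in each limb, and retain both images. Use other anatomy and DNA to recheck any identification that relied on smooth blades, and resurvey other radulae scored from a single close-up.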